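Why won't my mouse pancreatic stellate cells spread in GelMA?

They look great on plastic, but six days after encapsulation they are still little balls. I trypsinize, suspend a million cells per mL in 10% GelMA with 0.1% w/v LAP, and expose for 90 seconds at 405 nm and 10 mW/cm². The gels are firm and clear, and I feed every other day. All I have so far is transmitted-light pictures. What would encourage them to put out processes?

Most people would soften the gel or add TGF-β, but neither will revive dead cells. Do a live/dead stain first. Stellate cells can be killed by LAP plus violet light at supposedly cell-friendly settings, with crosslinking radicals the likely culprit. To confirm the source, set up four wells without gel: untreated, light only, LAP only and both.

The main fix happens before trypsinization. Put the flask in medium containing 5 mM N-acetylcysteine (stock adjusted to pH 7) for two hours at 37 °C. Wash it out with three changes of PBS and encapsulate straight away. Don't raise the concentration, which can reduce the benefit, or add it to the GelMA, which may then set poorly.

Also, your LAP is 1 mg/mL and your dose is 900 mJ/cm². Try 0.1 mg/mL and 660 mJ/cm², checking that the stiffness is adequate. Protection isn't established at your LAP level, so run gels with and without pretreatment. You will still lose some cells, but should see a web of star-shaped ones by day 7.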